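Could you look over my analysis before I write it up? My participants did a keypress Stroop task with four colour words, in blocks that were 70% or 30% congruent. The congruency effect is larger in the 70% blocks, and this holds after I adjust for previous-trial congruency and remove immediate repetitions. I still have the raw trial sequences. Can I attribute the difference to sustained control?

First adjust for the response each word received when it last appeared. Words retrieve that response across intervening trials, which your adjustments miss, and this disproportionately speeds congruent trials in your 70% blocks.

In the unfiltered sequences, trace each word back within participant and block. Score +0.5 when its latest response equals the currently required one, and −0.5 otherwise. Fit your multilevel model with and without that predictor, keeping the trials fixed. A vanishing interaction means retrieval suffices, while a remainder could be control or contingency learning. Published results vary, so see which yours shows.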